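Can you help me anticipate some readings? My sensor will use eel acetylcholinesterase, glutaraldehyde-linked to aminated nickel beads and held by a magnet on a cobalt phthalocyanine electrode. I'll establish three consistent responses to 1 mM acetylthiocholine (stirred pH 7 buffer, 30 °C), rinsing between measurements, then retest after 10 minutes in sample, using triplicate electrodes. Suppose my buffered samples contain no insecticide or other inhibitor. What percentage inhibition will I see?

Let's write down what we calculate: inhibition is the baseline current minus the retest current, divided by the baseline. The enzyme makes thiocholine and the cobalt phthalocyanine catalyses its oxidation, so anything that weakens either step between readings will look like inhibition.

Suppose we got a false 20%. The obvious suspect would be enzyme lost during stirring and rinsing. But the enzyme is covalently attached, the nickel beads are held by a magnet, and our three baseline measurements have already subjected them to the same handling. Loose material tends to leave early, and a continuing loss of 20% per cycle would show as a steep decline across those readings. If they agree within a few percent, one more rinse should cost no more than about that. The same argument covers electrode fouling by thiocholine or its disulfide, which would accumulate with each measurement.

The one step our baselines don't rehearse is the ten minutes in sample. To lose 20% there, the enzyme would need a half-life of roughly half an hour. Immobilised eel acetylcholinesterase is far more stable than that in neutral buffer at 30 °C, and such a decay would also have shown while we were establishing the baseline. Our samples are buffered and free of inhibitors, and we retest under the original conditions, so there is no evident reason for a sudden change.

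We should therefore see essentially 0% inhibition, with scatter of roughly a few percent either way between electrodes, including some slightly negative values. Each electrode serves as its own reference, so differences in bead loading cancel. The spread of these blank readings gives us the threshold that a real insecticide signal must exceed.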